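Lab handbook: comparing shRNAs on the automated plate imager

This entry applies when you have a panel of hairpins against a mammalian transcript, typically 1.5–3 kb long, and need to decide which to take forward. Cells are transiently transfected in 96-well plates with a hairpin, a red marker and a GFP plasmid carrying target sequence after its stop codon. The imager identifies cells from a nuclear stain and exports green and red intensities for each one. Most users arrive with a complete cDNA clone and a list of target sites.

1. **Divide the target into native fragments of about 400–650 bp.** This choice matters most. A complete cDNA behind GFP can understate knockdown and tends to disadvantage sites far from the junction. The bias arises in the reporter, so imaging the cells will not remove it.

2. **Draw boundaries from a map of the sites.** Omit untargeted regions and keep sites near GFP. Preserve a few dozen bases around each for local context. Where possible, include one site in two neighbouring fragments as a cross-check.

3. **Build one plasmid per fragment.** Clone in the sense orientation directly after the stop codon, keeping the backbone constant so that only the insert varies.

4. **Pair each hairpin with its own fragment and the untargeted red marker.** Reserve empty-vector and non-targeting wells for every reporter, because their starting brightness can differ.

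5. **Image at 48 hours.** Subtract background and, for each channel, multiply the percentage of positive cells by their geometric mean intensity. This captures both dimming and complete loss of signal.

6. **Compute percent knockdown as 100 × [1 − (G/G₀)/(R/R₀)].** G and R are the well's green and red indices, while G₀ and R₀ belong to its fragment's empty-vector wells. The red term adjusts for transfection differences.

7. **Shortlist hairpins above about 75% with R/R₀ near one.** Hairpins can shift fluorescence nonspecifically, often upwards.

8. **Check for remaining position effects.** The fragment range has only limited support, from flow cytometry, so graph your own scores against junction distance and compare shared sites. Retest nearer GFP if distant sites lag or fragments conflict. Call differences below that conflict ties, and never drop a hairpin solely on a long-insert result.

9. **Validate the shortlist on the endogenous transcript.** An isolated fragment may fold differently from the intact RNA.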